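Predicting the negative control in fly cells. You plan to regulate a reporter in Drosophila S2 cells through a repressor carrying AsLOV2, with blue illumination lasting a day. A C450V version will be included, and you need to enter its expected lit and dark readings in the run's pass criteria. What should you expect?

Entering "no change" could make you reject a sound run. C450V can respond substantially to overnight light in Gal4-VP64 insertion switches in HEK293T-derived cells. Labs report differing outcomes, and your fly repressor may behave differently, so measure before setting criteria. Compare C450V, Q513L, the parent and the repressor without AsLOV2, in darkness and after your day-long exposure. If the last stays flat, any responding mutant is unsuitable. Base the criteria on a mutant that is expressed and gives the parent's dark reading whether lit or not.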